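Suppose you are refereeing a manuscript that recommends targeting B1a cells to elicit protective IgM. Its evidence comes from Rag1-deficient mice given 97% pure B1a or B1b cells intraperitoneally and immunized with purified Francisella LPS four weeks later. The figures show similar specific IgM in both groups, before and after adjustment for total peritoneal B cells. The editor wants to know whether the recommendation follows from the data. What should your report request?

The usual approach is to label each titer with the subset injected, but that assumes the mice still carry only that subset. Under these conditions, B1a recipients can contain both B1a and B1b cells, whereas B1b recipients remain mostly B1b. Similar titers then cannot show that B1a cells made the antibody, and dividing by total B cells leaves the subsets unseparated. Laboratories disagree on whether mixing occurs, so ask for evidence from these authors' mice.

1. Request immunized and unimmunized recipients of each preparation, with specific and total serum IgM measured seven days after immunization. The unimmunized mice show whether mixing occurs without antigen.
2. Have the authors lavage every peritoneum twice with 2 ml PBS at that endpoint and count the live cells.
3. Ask them to gate B1 cells as CD19-positive, IgM-high, IgD-low or negative, CD43-positive and CD23-negative. An isotype control should set the boundary between CD5-positive B1a and CD5-negative B1b cells.
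4. Require both counts for each animal, calculated as subset number = live lavage cells × subset fraction of live cells, alongside the composition of the sorted input.
5. If phenotypes were retained, accept the direct comparison of groups.
6. If unimmunized recipients mixed, suggest trying a B1a input spiked with a few congenically marked B1b cells to test for outgrowth. If only immunized recipients mixed, CD5 loss on activation and antigen-driven outgrowth are both candidates, and the same spike-in is the first thing to try.
7. Treat any correlation between IgM and final counts as descriptive. CD5 records present phenotype, so responding B1a cells would be scored as B1b if they had lost it.

Tell the editor that the recommendation does not yet follow. If the authors cannot do this work, ask them to describe responses by the population transferred and remove the claim that B1a cells supplied the IgM.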